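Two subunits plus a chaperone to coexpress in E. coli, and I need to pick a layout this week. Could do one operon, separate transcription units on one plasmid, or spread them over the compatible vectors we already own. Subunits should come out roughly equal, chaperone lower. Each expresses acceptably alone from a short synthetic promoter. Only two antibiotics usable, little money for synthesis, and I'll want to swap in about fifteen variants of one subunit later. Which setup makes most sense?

I'd put both subunits in one operon and the chaperone on a compatible, lower-copy plasmid. That uses your two antibiotics, keeps the subunits on a shared transcript and needs little more than primers.

1. Use a medium-copy ColE1-type vector for the operon, with one proven promoter and a strong terminator. Give each gene its own ribosome binding site of similar predicted strength, about 6 to 8 bases before the start codon.
2. Put the variable subunit second, so that swaps are less likely to disturb its partner. Build a version with a Golden Gate dropout there, making each variant a single reaction.
3. Put the chaperone on p15A or pSC101 with a weaker promoter.
4. Test the wild type first, checking soluble and insoluble fractions by SDS-PAGE. The second gene often expresses less, so try three ribosome binding sites there before making all fifteen variants.

Keep each variant's first ten or so codons identical where possible, because they strongly affect translation. If growth suffers, use an inducible promoter and 20 to 25 °C.

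Separate transcription units are better if you need to regulate the subunits independently. Use different terminators for each. In either layout, keep the 40 or so bases that precede each promoter in its working construct, since short promoters change strength with their neighbouring sequence, and even a new cloning scar or untested spacer can shift them. Three plasmids would need a third marker.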